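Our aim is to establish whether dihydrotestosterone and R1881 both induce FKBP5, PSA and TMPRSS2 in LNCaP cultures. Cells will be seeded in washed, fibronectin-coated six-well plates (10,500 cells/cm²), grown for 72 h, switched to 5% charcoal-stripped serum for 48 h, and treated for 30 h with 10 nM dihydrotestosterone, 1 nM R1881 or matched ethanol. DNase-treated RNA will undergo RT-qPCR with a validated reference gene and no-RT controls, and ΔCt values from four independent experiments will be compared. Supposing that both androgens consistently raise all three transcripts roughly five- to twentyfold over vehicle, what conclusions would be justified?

My first question is whether anything besides the androgens could produce this pattern. Stripped serum can retain a little steroid, and the mutant androgen receptor in LNCaP cells responds to an unusually broad range of ligands. But the vehicle wells share that serum, along with the fibronectin and ethanol, and residual stimulation would raise the baseline and shrink the induction. It would not create a five- to twentyfold rise.

I also wonder about the 30 hours, since LNCaP cells inactivate dihydrotestosterone by glucuronidation, whereas R1881 is much more stable. That could affect their relative responses, but the consistent induction shows that enough exposure occurred. It would matter only if I tried to rank the two compounds.

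I would therefore conclude that 10 nM dihydrotestosterone and 1 nM R1881 each increase FKBP5, PSA and TMPRSS2 mRNA in LNCaP cells under these conditions, which meets the aim. Changes of roughly 2.3 to 4.3 cycles are well beyond ordinary qPCR noise, and the validated reference and no-RT controls cover normalisation and genomic DNA. Androgen receptor activation is the natural explanation for these established target genes, although this experiment does not itself test receptor dependence, direct transcriptional action, protein levels or relative potency.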